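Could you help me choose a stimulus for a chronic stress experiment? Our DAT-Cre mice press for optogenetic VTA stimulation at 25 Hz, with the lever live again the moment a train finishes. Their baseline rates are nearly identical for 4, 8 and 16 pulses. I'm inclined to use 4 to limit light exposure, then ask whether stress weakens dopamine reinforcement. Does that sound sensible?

Hold off choosing. Those matching rates may reflect maximum pressing speed, which could hide a stress effect too. Repeat the comparison with a 1 s lockout from train offset, then pick a train supporting intermediate rates, possibly 8 pulses. Findings vary between labs, so try neighboring waits before stressing any animals. Mice may largely quit at 3 s, although rats can keep working on 20 s intervals. Pilot ratios of 5–10 presses per reward as well, watching for collapse. Their support comes from comparing frequencies in rats, so they may not separate your durations.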